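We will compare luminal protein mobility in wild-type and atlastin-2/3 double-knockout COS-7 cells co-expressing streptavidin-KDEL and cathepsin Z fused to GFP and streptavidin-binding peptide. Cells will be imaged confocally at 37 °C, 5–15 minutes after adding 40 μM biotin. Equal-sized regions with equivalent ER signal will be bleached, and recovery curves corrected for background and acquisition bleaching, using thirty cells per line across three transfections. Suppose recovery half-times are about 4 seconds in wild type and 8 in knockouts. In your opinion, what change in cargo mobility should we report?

Consider what a cathepsin Z reporter molecule experiences. Before biotin, it is bound to streptavidin-KDEL, which is itself soluble and moves through the lumen. Once 40 μM biotin arrives, it enters the cell and occupies binding sites essentially irreversibly as the peptide lets go, freeing most cargo within minutes.

Could lingering attachment explain your difference? A hooked molecule is part of a larger but still mobile complex, and diffusion varies only roughly with the inverse cube root of mass. Twofold slowing would need something like eight times the mass, with most cargo still bound in knockouts but free in wild type. With biotin in such excess, and no evident reason for atlastin loss to impede its entry, that is unlikely.

Over the following minutes, the freed molecule explores the ER and may be captured at an exit site and carried to the Golgi. Some will have left by 15 minutes, possibly more in wild type. However, you are selecting regions with equivalent ER signal, and export over minutes removes little during a recovery lasting seconds. Provided your regions avoid the Golgi and bright puncta, you are mainly observing diffusing luminal cargo. That molecule must travel through a less branched network in the knockout, which can slow its return to the bleached area. This is a real part of its mobility through the ER.

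I would report an approximately twofold reduction in effective cargo mobility, with the half-time rising from about 4 to 8 seconds. For equal bleach geometry, the apparent diffusion coefficient scales inversely with half-time, so it is about 50% lower in knockouts. The measurement does not distinguish altered network geometry from a change within the lumen itself.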